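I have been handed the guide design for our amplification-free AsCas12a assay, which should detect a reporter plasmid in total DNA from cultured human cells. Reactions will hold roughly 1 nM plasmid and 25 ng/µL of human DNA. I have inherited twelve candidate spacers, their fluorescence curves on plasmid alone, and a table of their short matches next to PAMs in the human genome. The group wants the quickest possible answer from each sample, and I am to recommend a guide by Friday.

Background DNA can slow two guides by severalfold different amounts even when they meet equally many decoys, meaning sites with a PAM and a matching seed. Time spent at each decoy matters too, and my table says nothing about that. In an AT-rich genome, sorting by fewest matches would also push me toward GC-rich seeds, which may be more inhibited. Nor can I trust the inherited curves, since the winner in buffer can be overtaken.

So I will start with seed composition.

1. I will take the eight spacer bases next to the PAM, reading the guide strand, and calculate their purine (A plus G), GC and uracil fractions. Whole-spacer GC would hide what I need.
2. I will put seeds with roughly five or more purines on top, then favor low GC among them. I can hope for a slowdown of around one and a half times from the best.
3. I will demote pyrimidine-rich seeds, especially uracil-rich ones, which may be slowed severalfold. Low GC should come mainly from adenine.
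4. Only then will I consult the match table, looking particularly for hits in abundant repeats.
5. I will run the shortlist in triplicate, with and without 25 ng/µL of plasmid-free human DNA, subtract the matching no-target controls and find the time to half of the plateau.
6. I will calculate r = (half-time with background) / (half-time without background). That tells me how robust a guide is, but the group wants speed, so I will recommend the shortest half-time with background.

Why would composition matter? GC-rich partial hybrids may linger, purines may speed invasion of the true target, and uracils may wobble-pair with decoys, though none of this is proven. The rules come from a small set of guides, tested mostly in synthetic random DNA, and some purine-rich seeds disappoint. I will use them to rank candidates and let the plate decide, without trying to predict rates.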